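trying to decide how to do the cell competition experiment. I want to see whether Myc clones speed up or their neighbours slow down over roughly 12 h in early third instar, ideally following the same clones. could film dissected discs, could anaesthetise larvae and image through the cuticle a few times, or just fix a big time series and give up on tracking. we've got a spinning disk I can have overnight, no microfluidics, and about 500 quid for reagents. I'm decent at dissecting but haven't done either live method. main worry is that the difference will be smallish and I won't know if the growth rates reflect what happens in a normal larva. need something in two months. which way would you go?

I'd do the fixed time series. It gives up tracking, but the growth happens in normal feeding larvae and you can collect enough discs to see a small difference. Early discs often slow down in culture, and repeated anaesthesia interrupts feeding, so either live method could distort growth by as much as your effect.

1. Spend the first two weeks building up crosses and titrating clone induction. With hs-FLP and a GFP flip-out driver, compare UAS-Myc with a neutral UAS control, starting around 8 to 10 minutes at 37 °C for a few separate clones per disc. Order any missing stocks now.

2. Collect eggs for 3 to 4 hours, rear at equal density at 25 °C and shock at about 48 hours after laying. Fix at 72, 78 and 84 hours. Aim for 15 to 20 larvae per genotype and time, one disc each, across three independent collections, adjusting after a pilot.

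3. Count cells per clone blind, average the log counts within each disc, and compare slopes over time between genotypes. Count nuclei, because Myc enlarges cells. Adding a 96 hour point will tighten the slopes, as 12 hours is only one to one and a half doublings.

4. Measure the neighbours separately. Give freshly dissected discs a 15 to 30 minute pulse of 10 µM EdU, and compare cells within two or three diameters of a clone with distant cells and those beside control clones. Stain for cleaved Dcp-1 too, since neighbours may be dying rather than cycling slowly. Those two reagents should take most of your budget.

If you already have suitable FRT stocks, marked twin spots are better for the neighbour question, because you can compare the growth of each Myc clone and its wild-type sister with neutral pairs.

I'd film explants only as an extra, to see how cells are lost at clone borders. If you do, use Grace's medium with 5% serum and 20 nM 20-hydroxyecdysone, and add adenosine deaminase at about 8.3 ng/ml to clear adenosine, which can inhibit proliferation. It may keep young wing discs growing longer, but the size of the benefit is uncertain, so pilot it with and without the enzyme and check that control clones keep gaining volume throughout. Imaging through the cuticle is the better choice if following individual clones in the larva becomes essential, but learning it could use up your two months.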